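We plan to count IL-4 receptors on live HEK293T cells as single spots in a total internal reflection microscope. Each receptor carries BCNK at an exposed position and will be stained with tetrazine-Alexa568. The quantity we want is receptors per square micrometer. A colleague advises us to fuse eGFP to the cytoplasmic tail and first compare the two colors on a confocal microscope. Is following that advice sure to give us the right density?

Yes, it gives you a reproducible measure of the factor your spot count lacks, provided the reference passes the control below. It has not been tested head to head against calculated yields.

Begin with how a spot arises. If the receptor density is R and a fraction f carries dye, the density of resolved dye molecules is S = fR. Taking S as R assumes that f = 1. Yet for one site on this receptor, with your dye and cells, the reaction drops to less than a tenth of its initial speed after a minute or two. At five minutes f is around 0.2, so S is about fivefold too low. The flattening resembles saturation, and a solution rate constant misses it. More dye or warmth helps little, and excess dye can injure cells. Findings vary among labs, so you need your own f.

A channel's membrane photon count rate, I, equals the number of fluorescent molecules times their individual brightness, B. For N receptors in the observed area, with 80% of eGFP fluorescent:

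I(dye) = f × N × B(dye)

I(eGFP) = 0.8 × N × B(eGFP)

Dividing cancels N:

f = 0.8 × [I(dye)/B(dye)] ÷ [I(eGFP)/B(eGFP)]

To obtain these terms:

1. Incubate 100 nM dye with a 500-fold excess of BCNK for 30 minutes, since unreacted tetrazine quenches it.
2. Determine both B values in solution by fluorescence correlation spectroscopy at the confocal imaging settings.
3. Expose pre-chilled cells to 1.6 µM dye on ice for 2, 5 and 30 minutes.
4. Record both I values in 15-40 cells, subtracting dye background from cells without BCNK.
5. Verify that a fully labeled 1:1 ligand at saturation gives 100% on receptor without BCNK. Overestimated eGFP would falsely lower f.

If f nears 1 in healthy cells, take the shortest stain that achieves this. Otherwise use five minutes, match the site, ligand state, dose, cell density and washes between microscopes, and report R = S/f.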